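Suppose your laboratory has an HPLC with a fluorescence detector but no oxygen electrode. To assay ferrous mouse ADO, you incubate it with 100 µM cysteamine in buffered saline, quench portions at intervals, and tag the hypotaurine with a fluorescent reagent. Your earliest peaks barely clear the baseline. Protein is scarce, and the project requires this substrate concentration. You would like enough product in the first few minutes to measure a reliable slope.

Turning up the detector amplifies noise too, and leaves the enzyme just as slow. You can make more product by changing the solvent. At such low cysteamine, expect 55% glycerol to accelerate mouse ADO about sevenfold. It seems to help the substrate grip the iron with both ends, so the benefit is there whichever instrument you use.

For a one-milliliter incubation, take 688 µL of 80% glycerol, less an allowance for any in the enzyme, and make the final buffer 20 mM HEPES and 50 mM NaCl at pH 8. You really do need it that concentrated for the full effect. Resist adding albumin to protect your scarce protein, because it inhibits, as do sucrose and PEG-200. Stir gently under air at 25 °C, add enzyme and then fresh cysteamine, and keep stirring as you sample.

This behavior has had little independent checking, so compare slopes at 0, 40 and 55%, including incubations without ADO. Derivatize your standards in matching glycerol, so that altered tagging cannot pass for faster catalysis.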